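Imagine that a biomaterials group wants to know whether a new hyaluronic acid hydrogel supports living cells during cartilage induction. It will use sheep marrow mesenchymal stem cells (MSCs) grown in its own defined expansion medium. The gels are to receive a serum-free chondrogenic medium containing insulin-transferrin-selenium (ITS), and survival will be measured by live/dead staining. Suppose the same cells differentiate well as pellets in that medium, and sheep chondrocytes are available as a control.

Question 1. Would good pellets and healthy chondrocyte gels show that the medium is suitable?

No, because neither tests dispersed MSCs. Human marrow MSCs expanded in the serum-free medium SPE-IV illustrate the gap. They differentiate as pellets in serum-free ITS chondrogenic medium, but that medium does not keep them alive in agarose, where chondrocytes appear to survive. If the sheep cells behaved similarly, the group could reject its material when a change of medium might have been enough.

Question 2. What change is worth trying, and on what grounds?

The group should try adding 5% of its own expansion medium to the induction medium. In the human marrow and agarose system, 5% SPE-IV supplied from embedding onward maintains good viability at day 10 and is compatible with differentiation. Neither that problem nor its remedy is established for sheep cells, hyaluronic acid or another expansion medium, so here 5% is an initial value to check and adjust.

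Question 3. How should the check be carried out?

1. Harvest one batch of sheep MSCs and cast a few identical gels, so that the cell preparation is the same throughout.
2. Prepare the chondrogenic medium in two versions, one unchanged and one containing 5 mL of expansion medium per 100 mL.
3. Divide the gels between the two versions as soon as the cells are embedded.
4. Feed both sets on the same schedule, keeping each on its assigned medium.
5. On day 10, perform live/dead staining without digesting the gels, since recovery could itself kill cells.
6. Image both sets in the same way and compare survival.

If the supplemented gels fare better, carry the addition forward. If both sets look poor, adjust the amount and repeat the comparison. If both are equally healthy, evaluate the hydrogel in the original medium.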